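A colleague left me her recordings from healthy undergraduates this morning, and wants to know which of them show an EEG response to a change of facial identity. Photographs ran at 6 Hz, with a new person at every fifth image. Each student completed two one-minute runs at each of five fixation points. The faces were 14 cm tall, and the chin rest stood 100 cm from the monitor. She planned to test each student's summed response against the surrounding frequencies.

Could the display have made good discriminators look poor? That happens with faces around 3° tall, when the identity signal becomes so faint that most adults miss significance somewhere among five fixation points. Here the height is 2 × arctan(7/100), or about 8°, comfortably on the plateau that begins near 6.7°. Her plan stands. I will sum the identity harmonics, leaving out multiples of 6 Hz, pool the occipitotemporal channels, and accept z > 1.64 against neighboring bins. Then I will report each student's results by position.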